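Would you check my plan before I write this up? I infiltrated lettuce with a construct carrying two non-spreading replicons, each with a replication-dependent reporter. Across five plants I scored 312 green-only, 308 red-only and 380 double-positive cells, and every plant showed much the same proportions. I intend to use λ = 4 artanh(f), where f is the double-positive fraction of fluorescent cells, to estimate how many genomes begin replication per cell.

Your plan is sound. That conversion underestimates founder number when one colour establishes much more often than the other, which can happen even on a shared construct. The sign would be unequal single-colour classes. Yours are 312 and 308, and the balance holds in each plant, so equal shares describe these data well.

Go ahead with f = 380/1,000 = 0.38, which gives λ = 4 artanh(0.38) = 1.60. This Poisson mean allows for cells in which nothing started. For the average among fluorescent cells, divide by 1 − exp(−1.60), giving about 2.0 founders.

For an interval, draw five plants at a time with replacement, recalculate f and λ, and take the central 95% of a few thousand such estimates. With so few plants, treat the limits as approximate.

Include the three counts in your write-up so that readers can see the balance. State the usual assumptions of independent Poisson founders and no movement between cells, and describe the result as an average number of lineages that became detectable.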